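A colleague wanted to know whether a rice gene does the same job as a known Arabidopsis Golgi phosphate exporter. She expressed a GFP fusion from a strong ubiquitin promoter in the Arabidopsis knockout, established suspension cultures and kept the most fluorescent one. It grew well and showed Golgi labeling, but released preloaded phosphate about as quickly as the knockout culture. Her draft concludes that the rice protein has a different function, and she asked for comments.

This conclusion could assign a new function to a perfectly good phosphate exporter. Knockout cells apparently lose phosphate by secreting what remains in the Golgi lumen. Cells with far too much exporter can lose just as much, probably through a small amount at the plasma membrane. Good growth and predominantly Golgi labeling do not rule this out.

The deciding experiment is to drive the rice fusion from the Arabidopsis gene's promoter in at least two independent knockout lines, confirming near-native transcript levels. Load these, wild type, the knockout and the bright culture with tracer for about two hours. Wash cold, transfer to unlabeled phosphate medium and calculate medium counts / (medium counts + cell counts) over time. Wild-type values in the new lines would establish complementation.

Treat strong expression as its own question. Compare it with empty vector in wild-type cells, measure nitrate release as a leakage control, and search for weak GFP along a stained cell outline. Phosphate-specific loss with surface signal would suggest active, misplaced protein. Not every Golgi transporter behaves this way, so the rice protein needs its own test.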